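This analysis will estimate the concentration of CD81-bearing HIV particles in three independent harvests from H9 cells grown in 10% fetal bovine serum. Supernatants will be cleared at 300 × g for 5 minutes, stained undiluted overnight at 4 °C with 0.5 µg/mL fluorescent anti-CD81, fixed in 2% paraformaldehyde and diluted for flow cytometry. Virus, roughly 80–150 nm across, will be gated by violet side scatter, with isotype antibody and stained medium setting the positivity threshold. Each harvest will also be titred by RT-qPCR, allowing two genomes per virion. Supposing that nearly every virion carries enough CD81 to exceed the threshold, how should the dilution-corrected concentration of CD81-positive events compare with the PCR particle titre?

Let's start with what each instrument counts. The cytometer registers anything that scatters enough violet light and binds enough anti-CD81. The PCR registers viral RNA, which we divide by two. For the numbers to agree, nearly all virions must be CD81-positive, as we have assumed, but nearly all CD81-positive objects in the gate must also be virions.

What else is in the tube? H9 cells release extracellular vesicles, and CD81 is a standard vesicle marker. A 300 × g spin removes cells but leaves vesicles, many of which overlap HIV in size. Vesicles often scatter somewhat less than virions of equal diameter, but larger ones will still fall in our gate. To matter, they need only be a sizeable fraction of the virion count, and in unpurified T-cell supernatant they can plausibly equal or outnumber it.

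Now imagine that there were no virus at all. We would still see gated CD81-positive events, and both controls would look clean. The isotype misses them because the binding is specific. Stained medium accounts for antibody aggregates and serum particles, but contains nothing released by H9 cells.

Could the PCR run high enough to offset this? Viral RNA outside virions or residual proviral DNA could raise it, and dim virions could escape the scatter trigger. Those effects depend on the preparation and instrument, and we have no reason to expect them to balance the vesicles.

So we should expect the CD81-positive concentration to exceed the PCR particle titre, possibly severalfold, although the ratio has to be measured. We should report it as CD81-positive particles, including virions and vesicles, and even agreement with PCR would not establish their identity. Matched uninfected H9 supernatant would indicate the vesicle background, though infection can change vesicle release. To count CD81-bearing virions, we need a viral marker on the same events, such as Env or Gag co-staining.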